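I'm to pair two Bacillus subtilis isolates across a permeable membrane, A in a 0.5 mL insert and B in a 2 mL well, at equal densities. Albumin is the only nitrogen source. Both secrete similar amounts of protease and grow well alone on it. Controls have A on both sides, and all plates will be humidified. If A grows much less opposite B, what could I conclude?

Evaporation is the obvious concern in a long incubation, but humidifying covers that. What catches my eye is unequal populations living off a communal enzyme. Cells that take the products without making the enzyme can sink both partners, probably by starving those that do make it. Were B such a strain, its 80% share could stop all measurable growth. Labs disagree across organisms, so I would then check ratios and substrate levels through to plateau.

But that requires non-producers, and I have none. B contributes protease just as the outer population of A does in the control. I'll make the usual comparison across replicates and conclude that B reduces A's growth without contact, leaving open whether by competition or inhibition. The layout can stay.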